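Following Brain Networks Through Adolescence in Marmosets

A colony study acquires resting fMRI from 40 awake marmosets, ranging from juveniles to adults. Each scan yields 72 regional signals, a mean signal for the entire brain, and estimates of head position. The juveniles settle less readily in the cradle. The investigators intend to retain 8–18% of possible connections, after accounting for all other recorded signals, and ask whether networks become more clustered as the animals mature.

The detail that catches a specialist's eye is the range of 8–18%. It lies wholly inside the band, roughly 5–25% density, where graphical lasso metrics vary with head motion. The estimator becomes fairly indifferent to motion only when more edges are kept. Since juveniles move more, an artifact could resemble maturation.

Accounting for the brain's mean signal as one more variable in the fit offers essentially no protection. To reduce motion dependence, that signal must be regressed out first. One unproven explanation is that ordinary regression removes it without shrinkage, whereas the lasso penalty suppresses its connections.

The procedure starts with nuisance regression of drift, white matter, cerebrospinal fluid, and 24 movement terms. These are three translations and three rotations, the same six from the previous frame, and the square of each. Some motion dependence persists even if bad frames are censored.

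Second, and most important, estimate an intercept a and slope b relating each regional signal x to the global signal g. Supply x − a − b·g to graphical lasso. Preserve a copy of the data without this subtraction, since it can distort differences between age groups.

Third, vary the penalty for each animal until densities agree, repeating from about 2% to 50%. Agreement in density is not itself a motion correction.

Fourth, correlate clustering with mean framewise displacement at each density in both copies. Bootstrap the animals, recomputing both correlations in each resample, to test their difference. This verification is essential, since the guidance has only a slender basis in young adult humans.

Fifth, fit clustering ~ age + mean displacement + mean connectivity, defining connectivity as the animal's average pairwise correlation. Interpret the age coefficient cautiously, because adjustment can discard true development when age and movement are linked, and movement can have neural correlates.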